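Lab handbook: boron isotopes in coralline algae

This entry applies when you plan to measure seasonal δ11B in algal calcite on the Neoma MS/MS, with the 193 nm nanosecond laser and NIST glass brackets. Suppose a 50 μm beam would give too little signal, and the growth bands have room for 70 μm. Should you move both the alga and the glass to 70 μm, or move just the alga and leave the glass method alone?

Move both.

1. Set 70 μm for the alga and the SRM612. Widening only the carbonate beam raises δ11B on this type of system, so the extra signal would cost you accuracy. Users trained on a Neptune should note that the error runs opposite to the fall seen there and predicted by a plasma-loading model.
2. Give both the same laser settings, such as 4.5 J/cm² and 12 Hz. Equal beams with equal settings are the combination known to avoid the rise.
3. Look for about 40 mV of 11B or more, because reproducibility is then typically better than 1‰. If needed, take both beams to 80 μm. Anything larger requires an accuracy check first.
4. Run a homogeneous, boron-rich carbonate standard against its accepted δ11B, since repeatable readings can still be biased. If the crust ablates very quickly, choose a standard that does too, so that the check represents your sample.
5. When the standard agrees within uncertainty, lock the settings and measure every growth band with them.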